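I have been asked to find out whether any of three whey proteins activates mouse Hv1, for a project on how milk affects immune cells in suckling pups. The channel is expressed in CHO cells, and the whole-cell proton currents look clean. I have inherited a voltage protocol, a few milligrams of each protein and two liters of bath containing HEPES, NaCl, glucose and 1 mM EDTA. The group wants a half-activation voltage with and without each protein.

That bath needs replacing before I spend any protein. The EDTA is presumably there to catch inhibitory zinc, but external chelator can itself move Hv1 activation by roughly −40 mV in HEK293T cells, leaving even albumin nothing to add. I could collect three false negatives. Masking varies between preparations, so I must measure it for the mouse channel in CHO cells.

I will make 100 mM HEPES, 100 mM NaCl and 10 mM glucose at pH 7.5, without chelator or added divalent ions. For each protein, I will compare plain bath, protein, 1 mM EDTA and both together at matched pH. I will calculate G = I/(V − Vrev), where Vrev is the reversal potential, and compare Boltzmann midpoints. Albumin will be my reference activator.

A shift that disappears in EDTA could mean either metal removal or saturated gating. To separate them, I will test the mouse counterpart of human H140A, which binds zinc poorly. An undiminished response there would argue against zinc removal. I would then seek evidence of contact with S3–S4 loop mutants and FRET.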